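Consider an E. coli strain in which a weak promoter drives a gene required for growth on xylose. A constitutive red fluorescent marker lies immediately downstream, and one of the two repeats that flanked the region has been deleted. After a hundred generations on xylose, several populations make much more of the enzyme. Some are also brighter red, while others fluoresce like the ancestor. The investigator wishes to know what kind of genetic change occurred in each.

Measure the selected gene's copy number directly, and sequence its promoter in the same clones. Use qPCR against a distant single-copy locus. With efficiencies near 100%, copy number is 2^(−ΔΔCt), where ΔΔCt is the clone's target-minus-reference Ct difference less the ancestor's.

Brighter red supports amplification, but ancestral fluorescence does not establish a single copy. Deleting a repeat closes only the commonest route to duplication. Repeat-independent duplications can still outcompete rare promoter substitutions, and because the marker contributes nothing to growth, those that omit it are selected however close it lies.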